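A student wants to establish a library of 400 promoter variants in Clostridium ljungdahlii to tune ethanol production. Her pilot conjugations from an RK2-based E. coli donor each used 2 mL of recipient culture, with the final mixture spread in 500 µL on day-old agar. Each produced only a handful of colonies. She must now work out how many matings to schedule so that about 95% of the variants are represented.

**1. How many colonies does she need, and should she extrapolate from the pilot?**

For equally abundant variants that transfer equally well, she needs −400 × ln(0.05), or about 1,200 independent transconjugants. Extrapolating would demand hundreds of matings, but her pilot was wet and short of cells. Excess water lowers transfer, probably by keeping the partners apart.

**2. What should she change before setting the schedule?**

She should dry antibiotic-free plates, unsealed and inverted, for one to two days at 37 °C and make them anaerobic. She should concentrate about 40 mL each of recipient (OD600 0.2–0.3) and washed donor into roughly 100 µL altogether. The spread mixture must dry completely during 12–20 unbagged, anaerobic hours at 37 °C. Recovered cells then go into selective low-melting agarose.

**3. How does she get the final number?**

She divides 1,200 by her new yield per mating and adds a margin for uneven representation and sibling colonies. Because the size of the drying benefit is poorly established, she should measure that yield in triplicate.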